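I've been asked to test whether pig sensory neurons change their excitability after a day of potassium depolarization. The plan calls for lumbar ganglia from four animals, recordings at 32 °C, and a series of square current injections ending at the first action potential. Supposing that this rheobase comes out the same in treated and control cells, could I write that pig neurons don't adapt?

I'd be certifying the whole cell from its performance under the kindest conditions. When conditions do much of the work, strong and weak systems give nearly the same output. I remember this from assays of APC, which speeds the tagging of another protein for disposal: its variants look alike until a kinase in the mixture is partly inhibited.

What helps my cells along is the square edge. It probably brings them to threshold before sodium channels inactivate, so even a reduced current can make one spike. My error would be towards finding nothing, and I might invent a species difference.

In mouse and human neurons, prolonged depolarization raises ramp rheobase while step rheobase mostly shows no clear change. Ramps probably succeed because they permit inactivation. I can only suspect the same in pig, so I'll run both shapes on every cell. I'll fix ramps at 1 s and pilot a ceiling that lets most controls fire, since mouse cells call for about 1 nA and human cells 10 nA. Cells that fail on ramps but spike to steps will stay in, censored at that ceiling. And I'll keep stepping to four times rheobase, counting spikes as I go.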